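A hurried reader of flow cytometry plots might decide that mouse immune cells lack the protein LRRK2. Staining that works in human cells can leave normal mouse cells overlapping those with the gene deleted. Yet the protein is present, probably just too scarce to register. Any procedure established where signal is plentiful can make a difference of degree look absolute.

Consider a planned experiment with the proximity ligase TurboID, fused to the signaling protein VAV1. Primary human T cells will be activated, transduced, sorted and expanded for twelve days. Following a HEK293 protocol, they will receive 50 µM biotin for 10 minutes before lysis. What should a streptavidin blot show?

HEK293 cells set the expectations here, as human cells do for the stain. The T cells may fall short and display only background, falsely suggesting a dead fusion. Unlike a native protein's abundance, however, the amount of biotin label can often be raised through dose and time.

With the related ligase UltraID, this pulse can fail in expanded primary human T cells. Labeling there should start at 500 µM for 16 hours, or about 2 hours when timing matters. TurboID may differ, so a blank is a possibility to test. Keeping normal biotin-containing medium, run the planned pulse beside 50 and 500 µM for 2 and 16 hours. Check cell health, and select the lowest dose and shortest time that exceed the no-added-biotin signal and give a pattern unlike GFP-TurboID.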